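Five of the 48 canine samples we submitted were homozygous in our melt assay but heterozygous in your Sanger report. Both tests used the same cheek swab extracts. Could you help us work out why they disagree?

Yes. The likeliest explanation is that the melt assay misses one allele because of a variant under one of its primers, particularly if the five dogs share a breed. The perfectly matched allele then dominates the product, so the curve resembles its homozygote. Please send us your primer sequences, sample IDs and raw melt files. We can check those sites in the traces, provided our reads cover them, and confirm that each heterozygous call shows clean double peaks, reading the other strand where needed. We'll check the full length of both sites, since even a 5′ mismatch can sometimes weaken annealing enough to confuse a call.

Meanwhile, overlay the five curves on your controls and compare Cq values. A delay of up to about one cycle with a faint or absent shoulder fits a primer mismatch. Annealing 3 to 5 °C lower may restore the shoulder, but moving the primer completely off the variant is the lasting fix.

Much later amplification or inconsistent replicates suggests scarce DNA or inhibition, both common with cheek swabs. Repeat in triplicate, neat and diluted fivefold. Improvement on dilution indicates inhibition, while worsening calls for a fresh swab. If the curves already look like normal heterozygotes, adjust the normalisation windows and call against a known heterozygote. A reproducible second heterozygote shape, closer to a homozygote, points back to the primer sites.

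If none of this explains it, we should both retest freshly labelled aliquots to exclude a swap or contamination at either end, sequencing from outside your primers. Please hold those five results for now. If dropout is confirmed, retest other homozygous calls made by melting alone.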